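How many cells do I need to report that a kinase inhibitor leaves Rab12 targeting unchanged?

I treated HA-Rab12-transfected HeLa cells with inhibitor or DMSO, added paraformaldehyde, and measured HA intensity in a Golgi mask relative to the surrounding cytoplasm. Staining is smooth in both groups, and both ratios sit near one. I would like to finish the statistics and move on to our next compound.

Ratios like these arise when surplus Rab12 floods the cytosol and fixative pins it there, covering the Golgi signal. That happens with the tag at either end. Your inhibitor could displace the Golgi pool while barely shifting the ratio, and counting more cells would leave that weakness in place.

Repeat the treatment, but remove the cytosol before fixing. Use cold acetate buffer (110 mM potassium acetate, 2 mM magnesium acetate, 20 mM HEPES, pH 7.2). After two gentle washes, open the cells with 40 µg/mL digitonin in this buffer for 5 minutes on ice. Follow with one wash, 5 minutes in fivefold-strength buffer, and a last normal-strength wash. Then fix and label HA and your Golgi marker.

Not every lab gets this to work, so first see whether your DMSO cells show a clear, intact Golgi, with unextracted and untransfected cells for reference. Then compare Golgi HA intensity between identically handled groups, dropping the now-emptied cytoplasm as a denominator. Your conclusion will concern extraction-resistant Rab12 and cannot give the fraction bound in living cells.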